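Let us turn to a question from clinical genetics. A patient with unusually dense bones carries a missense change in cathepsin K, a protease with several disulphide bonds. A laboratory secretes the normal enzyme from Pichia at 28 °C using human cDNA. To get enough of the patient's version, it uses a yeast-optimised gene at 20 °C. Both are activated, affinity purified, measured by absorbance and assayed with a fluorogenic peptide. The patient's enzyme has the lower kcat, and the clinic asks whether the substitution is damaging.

Before you answer, ask what would happen if we sent the normal protein down both production routes. Would we get one kcat? We might not. When folding is difficult, codon choice and culture temperature can leave identical sequences severalfold apart in apparent turnover. Even a column that grips the active site only selects for binding, and absorbance counts the sluggish molecules with the good ones.

So you put the patient's change into the very gene that encodes your control. You try the control at both temperatures, keep the one with higher specific activity, and produce both proteins that way. If you run short, you grow a larger volume. You repeat from fresh cultures, count active sites with E-64, and divide Vmax by that concentration. Then you ask whether the gap exceeds batch variation, and whether it remains when both are made at the second temperature.

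I am extrapolating from sparse evidence on one bacterially expressed enzyme, and those controls will tell you whether it matters in yeast. Meanwhile, tell the clinic that this assay cannot separate the substitution from the production conditions.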